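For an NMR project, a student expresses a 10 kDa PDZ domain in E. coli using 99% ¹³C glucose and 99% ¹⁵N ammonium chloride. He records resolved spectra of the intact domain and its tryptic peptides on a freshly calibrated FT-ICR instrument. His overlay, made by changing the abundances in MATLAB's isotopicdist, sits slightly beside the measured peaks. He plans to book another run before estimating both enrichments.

**What should he check before booking?**

He should check the simulator. Near complete labeling, isotopicdist with only its abundances changed can err by over 15 ppm for proteins and 5 ppm for peptides. Those figures are not well established, so he needs his own test. A 100% simulation should fall well within 1 ppm of the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen.

**Why not simply loosen the matching tolerance?**

Different enrichment pairs give almost identical envelopes, distinguished mainly by a 6.3 mDa difference between the isotope shifts. Even 2–5 ppm admits wrong pairs. He needs a direct centroid calculator such as emass, verified the same way.

**How does he then obtain both values?**

He scans both abundances down to 0.1 percentage point steps, using large, strong peptides. With each pattern's maximum set to 100, he matches within 1 ppm, treats absent peaks as zero, and minimizes √mean[(simulated − observed)²]. He accepts a compact interior minimum below about 10, but reports a range if the envelopes are too broad.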